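A yeast mutant that grows happily on the dye calcofluor is easily written off as having regained no wall chitin. Yet a moderate dose on rich medium misses partial recovery. Buffered synthetic medium reveals it at the same dose, possibly because cells make more chitin there.

Similarly, the antibody MEM154 brightly stains donor immune cells carrying the V variant of a receptor. Engineered cells with that variant can stain so faintly that they are mislabelled, probably because they display far less receptor. In both tests, "less" is read as "none".

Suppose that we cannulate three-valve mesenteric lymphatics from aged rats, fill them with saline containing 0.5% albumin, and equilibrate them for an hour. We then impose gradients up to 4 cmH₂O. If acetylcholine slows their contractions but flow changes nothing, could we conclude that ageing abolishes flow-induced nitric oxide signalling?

The conclusion rests on a negative at one customary test strength, where a small response and an absent one look alike.

| Role | Yeast | Staining | Lymphatic |
|---|---|---|---|
| Fixed test | Moderate dye dose | Usual antibody stain | Small gradient |
| Weak responder | Partly restored mutant | Engineered line | Long segment |
| False verdict | No chitin regained | No V variant | No flow sensing |

Length adds resistance, probably keeping shear too low to release much nitric oxide. Age would take the blame, and acetylcholine cannot settle the matter because it bypasses shear.

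Even healthy segments with three or four valves seldom respond under these conditions. Compare young and aged rats using two-valve segments, most of which normally respond. If long ones are needed, change the medium, as with the yeast: 1 mM luminal L-arginine brings out inhibition in most, though you must report it as enhanced. This supplement has its own catch, since it often overrides the synthesis blocker L-NAME at 100 µM. Test nitric oxide dependence in separate, unsupplemented two-valve vessels, before and after 20–30 minutes of blocker.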